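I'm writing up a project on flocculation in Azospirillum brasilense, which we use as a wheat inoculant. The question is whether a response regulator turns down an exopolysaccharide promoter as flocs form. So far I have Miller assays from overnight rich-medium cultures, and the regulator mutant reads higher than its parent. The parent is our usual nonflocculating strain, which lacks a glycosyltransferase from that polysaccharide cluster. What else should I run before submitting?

You need the same comparison in cells that can form flocs. A broken polysaccharide pathway can change how its promoter responds to losing a regulator, so your increase might nearly disappear once the enzyme is present. This behavior has only narrow support and may not apply to Azospirillum, but one experiment will check.

Move the fusion into true wild type and a mutant lacking only the regulator. Grow these alongside your current pair in the conditions that induce flocculation. Disperse each whole culture and make sure separate aliquots read alike. If flocs resist, lyse all four strains thoroughly and use total protein in place of OD600.

Present both the fold and absolute change for each pair, and test the regulator-by-background interaction by two-way ANOVA on logged activities. Write your conclusion from the flocculating pair.

If the pairs agree, your convenient strains are acceptable for those conditions. If only the nonflocculating pair responds, construct it afresh, and report a repeatable effect as specific to that background. Then use deletions and reporters to ask whether the regulator acts on another floc component.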